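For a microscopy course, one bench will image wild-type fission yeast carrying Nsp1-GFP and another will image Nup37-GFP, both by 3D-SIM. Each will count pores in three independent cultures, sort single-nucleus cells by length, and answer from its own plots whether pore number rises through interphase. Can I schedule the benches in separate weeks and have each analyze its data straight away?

Two labels are being used to count one structure, which matters whenever a number from one is judged against a number from the other. Tagged nucleoporins give reproducibly different totals in this yeast, for reasons still unknown, so one strain could wrongly appear richer in pores.

Your students, however, are each asking about a trend within a strain. Their short and long cells share a marker, a culture and an imaging session, and no answer depends on the other bench's totals. The interphase rise is also just the kind of result that carries across markers better than absolute counts do.

Separate weeks are fine, and you need no joint calibration session. Have each bench plot count against cell length for each culture and report whether it climbs.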